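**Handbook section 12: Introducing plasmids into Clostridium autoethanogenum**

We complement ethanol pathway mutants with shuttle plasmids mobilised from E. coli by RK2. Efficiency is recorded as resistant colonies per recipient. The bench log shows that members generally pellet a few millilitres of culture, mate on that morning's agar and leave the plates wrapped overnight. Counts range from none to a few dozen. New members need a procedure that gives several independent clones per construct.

The usual habit is to use fresh plates and wrap them, but this retains water that probably keeps mating cells from staying in contact.

1. **Dry the agar for days.** Leave rich, antibiotic-free 1.5% plates unsealed and inverted at 37 °C for one to two days so that they absorb liquid. Make them anaerobic afterwards.
2. **Harvest generously.** Transfer is rare, so start with 40 mL each of recipient (OD600 0.2–0.3) and donor (0.2–0.5).
3. **Minimise liquid.** Wash the donor in anaerobic medium and combine the pellets in roughly 100 µL, because extra volume undoes the drying.
4. **Let the spread mixture dry completely.** Incubate anaerobically at 37 °C for 12–20 hours, unwrapped so that moisture escapes.
5. **Embed for selection.** Collect in 2–3 mL and add to selective medium with 1.5% low-melting agarose at about 37 °C, since new transconjugants can struggle on surfaces.
6. **Check the benefit.** This advice rests on limited evidence from C. ljungdahlii. Compare fresh and dried plates at two volumes, with equal cell numbers in triplicate, and adopt whichever gives most transconjugants per recipient.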